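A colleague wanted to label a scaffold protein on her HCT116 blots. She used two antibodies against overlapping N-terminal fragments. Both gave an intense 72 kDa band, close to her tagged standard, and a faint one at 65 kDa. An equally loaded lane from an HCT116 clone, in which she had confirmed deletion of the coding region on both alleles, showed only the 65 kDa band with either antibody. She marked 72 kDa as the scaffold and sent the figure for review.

Her label is right, and the figure can go ahead. Choosing the brightest band goes wrong when the case rests only on related antibodies agreeing and on a match to a tagged protein. Overlapping immunogens can produce the same strong off-target signal, while a tag can drag the standard higher than its mass would suggest. In those circumstances, a dim band further down may be the real one, and all candidates have to be checked individually.

Here the deletion clone has already answered the question for both bands. She verified the knockout herself, in the cell line she is studying, and probed it with the antibodies she is using. The 72 kDa signal disappears with the gene, whereas the 65 kDa signal remains without it.

There is no need to order an opposite-end antibody, build an untagged construct or bring in another species. She should keep the knockout lane in the panel, mark 65 kDa with an asterisk as nonspecific, and use the 72 kDa band for her routine HCT116 measurements.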